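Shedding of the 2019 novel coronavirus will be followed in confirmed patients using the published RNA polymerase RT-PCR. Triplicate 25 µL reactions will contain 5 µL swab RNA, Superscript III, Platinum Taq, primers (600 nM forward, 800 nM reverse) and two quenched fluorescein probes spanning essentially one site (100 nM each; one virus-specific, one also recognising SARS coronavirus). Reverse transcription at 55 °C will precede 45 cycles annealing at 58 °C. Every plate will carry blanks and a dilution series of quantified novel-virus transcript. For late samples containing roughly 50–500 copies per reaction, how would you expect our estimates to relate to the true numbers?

In this assay, the primers amplify the reverse-transcribed target, and Taq releases fluorescein by cleaving probe bound to the strand being copied. The cycle at which fluorescence crosses a threshold is converted to copy number using the transcript dilutions. Accuracy therefore depends mainly on samples and standards behaving alike.

Because the two probes cover essentially one site, it is natural to ask whether competition could hide small amounts of RNA. Only one can occupy a given strand, but both recognise the novel virus and carry the same dye, so cleavage of either gives signal. Each is also present at roughly 1.5 trillion molecules per reaction, and by the time a curve reaches threshold, the amount of product is about the same whether the well began with 50 copies or a million. Competition would thus have no special effect on weak samples. Any modest change in brightness would apply equally to the standards, which have the same target sequence and probe mixture, and would be absorbed by the calibration.

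Inputs of 50–500 copies are comfortably above the few copies at which wells begin to fail by chance. Sampling alone contributes a coefficient of variation of about 14% at 50 copies and 4.5% at 500. Pipetting, reverse transcription and curve fitting add some scatter, and averaging triplicates reduces the well-to-well part.

With standards spanning this range, I would expect essentially all of these samples to be detected and the estimates to track the true copies per reaction, roughly within twofold and often closer. Precision will be somewhat poorer near 50 copies, but there should be no systematic undercount of late samples. A fall from 500 to 50 copies, about 3.3 cycles, should be readily resolved with the assay as planned.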